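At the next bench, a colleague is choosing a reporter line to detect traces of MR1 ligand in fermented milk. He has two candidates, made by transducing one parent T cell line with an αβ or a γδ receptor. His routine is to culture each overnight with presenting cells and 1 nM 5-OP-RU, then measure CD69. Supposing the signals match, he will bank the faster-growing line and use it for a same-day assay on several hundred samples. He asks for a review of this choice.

The choice rests on equal sensitivity, which this test cannot establish. In a transduced T cell line, MR1-reactive receptors that differ about tenfold in early sensitivity can produce matching CD69 after overnight coculture at 1 nM. He could therefore bank a reporter that needs far more ligand in a same-day assay, and score weakly positive milk samples as negative. One possible reason for such a match is that CD69 builds to a plateau and the weaker receptor catches up.

The change that matters most is to read a titration at about 4 hours.

1. He should check surface CD3 and MR1 tetramer binding on both candidates.
2. He should treat B-cell-derived presenting cells with 5-OP-RU from 0.0001 to 1 nM, and mix 50,000 of them with 100,000 T cells per well. Each condition needs triplicates, with TCR-knockout cells as the negative control.
3. Since this is a new pair and hundreds of samples depend on it, he should prepare duplicate plates for 4 and 20 hours.
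4. Alongside the early plate, he should stimulate 250,000 T cells per well for 4 hours on anti-CD3. The wells are coated overnight at 4 °C with OKT3 at 1:100 and washed three times. Similar responses exclude a general signalling defect in either line.
5. At harvest, he should wash in PBS, stain for CD20, CD69 and CD3ε at 1:300 each, and gate on live, single, CD20-negative cells.
6. He should then find the subsaturating dose at which each line reaches the same CD69 mean fluorescence intensity.

If neither time separates the curves, he should sample earlier or measure CD3ζ phosphorylation before treating the receptors as equal and letting growth rate decide. He should expect any real gap to show on the 4-hour plate, and bank the line that needs less ligand there, even if it grows more slowly.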